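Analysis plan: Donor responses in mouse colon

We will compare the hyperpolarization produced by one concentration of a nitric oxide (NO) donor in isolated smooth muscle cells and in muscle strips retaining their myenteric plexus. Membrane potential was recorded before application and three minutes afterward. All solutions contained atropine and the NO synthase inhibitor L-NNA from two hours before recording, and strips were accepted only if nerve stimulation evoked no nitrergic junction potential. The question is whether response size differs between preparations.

Tissue can respond weakly to a donor when its own NO has already saturated the pathway. That requires ongoing production. Here synthesis was inhibited throughout, and the acceptance criterion confirmed the block, so no additional suppression group is needed.

We will calculate each response as the three-minute potential minus baseline, average within each animal and preparation, and report the difference between preparations with a 95% confidence interval. A smaller response in strips will be reported as observed, with drug access, electrical coupling, and the effects of isolation considered as possible explanations.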